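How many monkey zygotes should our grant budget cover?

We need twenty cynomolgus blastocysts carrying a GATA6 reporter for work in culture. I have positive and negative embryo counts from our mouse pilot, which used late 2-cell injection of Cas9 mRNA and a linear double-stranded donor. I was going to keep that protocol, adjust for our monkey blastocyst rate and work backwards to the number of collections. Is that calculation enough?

That estimate would probably leave you short, because it credits monkeys with a benefit specific to your mouse protocol. Cynomolgus knock-in is best in zygotes, much poorer at two cells and poorest at four, even though genome activation is then closer.

Budget for injection at the two-pronuclei stage, with 1–3 pl of Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl) and donor with roughly 800-base arms (100 ng/µl). Adding CasRx mRNA (100 ng/µl) and three or four POLQ guides (50 ng/µl each) reduces competing end joining. It may give about half again as many positives, but do not bank on that at your locus.

Fund a pilot of at least three collections, each shared between POLQ and control guides, with knockdown verified by quantitative RT-PCR. Calculate y as positive blastocysts with both junctions confirmed by sequencing, divided by all injected zygotes. This includes losses from toxicity. You then need about 20/y zygotes, plus a margin for variation. Divide by your usual zygotes per collection.

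The size of the late-injection penalty is poorly known, so any later stage needs its own comparison with concurrent zygotes.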